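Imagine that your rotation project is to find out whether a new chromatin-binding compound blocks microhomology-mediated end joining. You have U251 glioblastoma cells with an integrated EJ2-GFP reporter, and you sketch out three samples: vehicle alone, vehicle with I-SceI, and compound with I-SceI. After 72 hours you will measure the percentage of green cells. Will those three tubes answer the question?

Notice that the compound never appears without the nuclease. That matters because one drug, birabresib, turns these very cells green by itself. If yours does too, extra fluorescence could fill the gap left by lost repair, and you would see no inhibition.

So add a fourth tube, compound without I-SceI, at the same dose for 72 hours, and compare it with vehicle alone. Do this for each drug and reporter you study. When background climbs appreciably relative to the nuclease-induced signal, set that confounded readout aside and turn to pre-cut, non-replicating reporter plasmids.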